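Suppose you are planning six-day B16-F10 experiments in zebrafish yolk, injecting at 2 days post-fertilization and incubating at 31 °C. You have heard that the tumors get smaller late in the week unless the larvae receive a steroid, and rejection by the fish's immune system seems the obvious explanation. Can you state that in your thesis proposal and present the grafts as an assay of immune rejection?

1. Call immunity a likely explanation only. These grafts enlarge for three days and then shrink suddenly. Dexamethasone prevents that loss, but it might support tumor survival directly, so rescue doesn't establish rejection.
2. Pilot yolk beside perivitelline grafts at 31 °C, because findings differ between labs. Change sites if only the latter grow.
3. Image daily without presupposing a peak, because endpoints can conceal a reversal.
4. Maintain yolk grafts beyond day 3 with a tolerated dexamethasone dose, alongside vehicle controls. Present the work as an assay of graft persistence, since that is what it measures.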